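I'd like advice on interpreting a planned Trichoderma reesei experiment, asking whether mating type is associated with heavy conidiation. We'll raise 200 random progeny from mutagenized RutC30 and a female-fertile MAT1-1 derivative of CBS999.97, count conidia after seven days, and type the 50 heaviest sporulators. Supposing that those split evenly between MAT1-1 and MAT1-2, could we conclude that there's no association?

You'd be comparing a selected group with a theoretical ratio, without knowing the makeup of the population it came from. That population consists of survivors. When one parent is heavily mutagenized, some genotypes may drop out before scoring, so the true baseline can lie far from the Mendelian one.

For your parents, viable progeny are only about a quarter MAT1-2. Spore death due to RutC30's rearrangements is a plausible but untested explanation. An even split among heavy sporulators would then mean nearly twofold enrichment, and you'd be dismissing the very association you sought. Secretion calls for the same care: MAT1-2 is enriched among high producers while remaining a minority.

So no, because random picking doesn't guarantee 1:1 in this cross. Take your baseline from the whole population. Type all 200 against testers of both kinds, and compare the top 50 with the other 150 using Fisher's exact test. When judging whether 200 is enough, use 0.27, which gives about 54 MAT1-2 isolates. If you want around 100 of them for the comparison, raise about 370 progeny.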